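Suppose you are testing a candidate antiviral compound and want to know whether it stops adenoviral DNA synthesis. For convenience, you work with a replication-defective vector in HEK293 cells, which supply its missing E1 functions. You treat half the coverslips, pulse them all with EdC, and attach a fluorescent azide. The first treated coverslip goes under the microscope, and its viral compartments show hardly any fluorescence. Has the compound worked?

You can't tell, because the untreated compartments will be dark too. In HEK293 and HER911 cells, adenovirus copies its DNA without useful EdC labeling. The kinases that activate the analog may be too selective, although that remains unproven. EdC does work in A549 cells, so check each new line directly.

To get an answer here, pulse with 50 µM vinyl-deoxyuridine, or VdU, from 16 to 20 hours after infection. Fix, quench, permeabilize, and mark viral DNA-binding protein with a red antibody stain. Then add fresh acridine orange–6-methyl-tetrazine, at 50 µM in PBS, for four hours at 37°C. Why that particular dye? It wedges into the double helix, which makes its reaction with VdU far faster. With an everyday tetrazine, you would probably be staring at darkness again.

Now look at the untreated cells first. Their signal should overlap the viral protein and outshine infected cells given dye without VdU. Only when you have seen that can a loss of signal tell you something about your compound.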